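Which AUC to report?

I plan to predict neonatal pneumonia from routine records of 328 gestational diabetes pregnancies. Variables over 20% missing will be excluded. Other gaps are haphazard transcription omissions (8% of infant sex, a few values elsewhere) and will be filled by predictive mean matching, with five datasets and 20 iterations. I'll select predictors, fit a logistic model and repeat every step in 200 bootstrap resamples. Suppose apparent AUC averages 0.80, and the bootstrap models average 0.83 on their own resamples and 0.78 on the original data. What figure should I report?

The apparent AUC of 0.80 is optimistic because the same pregnancies were used to choose, fit and evaluate the model. Your bootstrap estimates that optimism as the average gap between each model's performance on its own resample and on the original data: 0.83 − 0.78 = 0.05. You subtract this from the apparent value. The 0.78 is not itself the corrected figure, since each resample shares roughly 63% of the original patients.

The missing data should not alter this calculation. Haphazard omissions at those rates are well suited to multiple imputation, and predictive mean matching returns observed values, so infant sex remains a valid category. Because you repeat imputation and predictor selection in every resample, the correction covers those steps as well as the fitting.

Report an optimism-corrected AUC of 0.75 (0.80 − 0.05) as your internally validated result, ideally with a confidence interval, and give the apparent 0.80 alongside it.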